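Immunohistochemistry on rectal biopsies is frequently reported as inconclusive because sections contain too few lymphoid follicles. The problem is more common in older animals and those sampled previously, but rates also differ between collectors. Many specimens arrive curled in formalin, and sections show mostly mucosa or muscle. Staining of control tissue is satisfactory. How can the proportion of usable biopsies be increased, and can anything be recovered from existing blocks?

The main correctable problem is probably orientation. Follicles lie in a thin layer just beneath the mucosa, so a section through curled tissue misses most of them. Satisfactory controls mean the staining can stay as it is.

Have collectors spread each biopsy flat, mucosa down on a foam pad, and close it in a cassette before it enters formalin. Fix for 24 to 48 hours in ten volumes of 10% neutral buffered formalin, then embed flat and section parallel to the mucosal surface. Trim sparingly, since the follicles are easily lost while facing the block.

Differences between collectors suggest that site and depth also matter. With good restraint, local anaesthetic, a speculum and a headlamp, lift the mucosa just inside the mucocutaneous junction and snip a piece about 1.5 by 1 cm, including submucosa but avoiding muscle. Follicles become sparse beyond the first 1 to 2 cm. Record the clock position and avoid old scars next time. Older animals have fewer follicles whatever the technique, so consider taking two pieces.

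Many existing blocks are worth another attempt. If the tissue is reasonably flat, cut three or four levels 50 to 100 micrometres apart, screen with H&E, and save adjacent sections for immunohistochemistry. If it is curled or on edge, melt the block, divide the tissue into flatter pieces and re-embed. Try about twenty blocks first. If follicles appear, processing was the problem, whereas their absence throughout points to collection or depletion. Track follicle counts by collector and age to see who needs retraining.

Convincing staining in even one follicle counts as positive, but a negative needs your programme's minimum, commonly six, without counting the same follicle twice. Report anything less as insufficient, then resample or consider tonsil biopsy. RT-QuIC on a separate frozen piece is a useful supplement where accepted, although no negative biopsy excludes early infection.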